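Chemists use hydrochloric acid to take a protecting group off a finished molecule. On a very electron-rich ring carrying bromine, the acid can also remove that bromine or swap it for chlorine, probably by reversing the original bromination. The flask then holds relatives that nobody ordered.

Enzymologists add extra iron to keep certain oxygenases working. If the enzyme's product contains an oxygen–oxygen bridge, it can be replaced by an isomer, probably because free iron breaks the bridge. In both cases, a step trusted with one job performs a second, and leaves a convincing molecule behind.

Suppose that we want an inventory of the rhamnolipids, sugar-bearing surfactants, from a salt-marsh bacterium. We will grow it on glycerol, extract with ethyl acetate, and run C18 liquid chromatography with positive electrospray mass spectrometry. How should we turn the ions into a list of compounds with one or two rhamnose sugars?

Here the trusted step is electrospray, which is meant only to ionise. Like the acid or the iron, it acts before identification, so its products could pad the inventory. Unlike them, it acts after separation, which means that its products share their precursor's retention time.

The particular surprise is that electrospray can apparently add rhamnose as well as remove it, probably by attaching liberated sugar to intact molecules. Overlay the traces of each pair 146.058 Da apart, and count both only if each has its own peak. When a weak di-rhamnolipid signal exactly follows a strong mono-rhamnolipid, provisionally list the lighter compound, even if molecular networking shows both. Don't assume that the heavier is the parent. Check retention against standards, and see whether pure mono-rhamnolipid at a similar concentration generates the heavier ion.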